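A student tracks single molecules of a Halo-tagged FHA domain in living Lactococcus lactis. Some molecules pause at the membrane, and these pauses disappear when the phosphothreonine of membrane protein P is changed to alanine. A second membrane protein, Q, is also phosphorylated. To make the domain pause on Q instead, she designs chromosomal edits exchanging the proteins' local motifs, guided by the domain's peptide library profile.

The preference was measured on short peptides, but the pauses occur on intact proteins at cellular concentrations.

**1. Why might her edits fail to move the pauses?**

P may touch the domain through a surface outside the exchanged segment. It could then keep capturing molecules while Q captures none. She should confirm that both chimeras are phosphorylated and remove each threonine in turn to assign the pauses.

**2. How can she test for that surface?**

She should model both whole phosphoproteins with the domain and select confidently placed contacts unique to P. She then mutates P's side, the domain's side, and both, and compares the fractions of paused molecules. Reductions support the model only if phosphorylation and sensor abundance are unchanged and aggregates, which can also look immobile, are excluded. They do not prove direct contact.

**3. What else could make P dominate?**

P may present most of the reachable phosphothreonine because it is plentiful, exposed, or slowly dephosphorylated. This remains a hypothesis, which gains support if domains with different peptide preferences all depend on P.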